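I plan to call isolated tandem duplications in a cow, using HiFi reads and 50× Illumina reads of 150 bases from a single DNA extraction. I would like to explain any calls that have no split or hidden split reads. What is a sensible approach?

Most people would first suspect differences between samples, but your shared extraction excludes that.

I would focus on interpreting silence from a method whose sensitivity may vary between targets, since poorly detected things pass for missing ones. Species-specific probes, for example, can leave malaria parasites unstained that a broader probe reveals.

Your junctions could be similarly overlooked, leading you to call too many identical to the reference. In humans, about three quarters of unsupported duplications have distinguishable junctions but very few correct crossing reads, probably through poor sequencing. In cattle, treat that as a suspicion.

To test it, make an accurate HiFi consensus of each allele with 2 kb flanks. Ask how many 150-base breakpoint windows align better when the reference includes the duplication, and count error-free Illumina reads crossing the breakpoint. Under 30% of windows indicates an uninformative junction. Half or more, with far fewer clean reads than your supported duplications receive, suggests poor sequencing.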